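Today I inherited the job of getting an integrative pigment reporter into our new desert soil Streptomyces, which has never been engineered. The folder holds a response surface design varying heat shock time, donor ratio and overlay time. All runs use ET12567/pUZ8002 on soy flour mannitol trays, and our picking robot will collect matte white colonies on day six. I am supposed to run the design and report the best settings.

A quick run could label this isolate unconjugatable when it merely fails on one agar. If soy flour mannitol gives nothing at any setting, I will have a flat surface and no optimum to fit. Healthy growth would not warn me.

So I will postpone the fine tuning and begin with two media crossed with two donors. Casein starch agar goes beside soy flour mannitol, each with 10 mM MgCl₂. S17-1 goes beside ET12567/pUZ8002, because avoiding methylation may be needless here and could cost me tenfold or more. I have little basis for assuming either preference carries over to this organism, which is why all four combinations stay in. Each medium also gets a mating with a plasmid-free donor.

The robot worries me too. Magnesium can leave real exconjugants creamy and smooth, exactly what it would reject. I will keep trays at least ten days, pick those by hand onto selective agar without added magnesium or calcium, and check integration by PCR. Only then will I tune the most productive combination.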